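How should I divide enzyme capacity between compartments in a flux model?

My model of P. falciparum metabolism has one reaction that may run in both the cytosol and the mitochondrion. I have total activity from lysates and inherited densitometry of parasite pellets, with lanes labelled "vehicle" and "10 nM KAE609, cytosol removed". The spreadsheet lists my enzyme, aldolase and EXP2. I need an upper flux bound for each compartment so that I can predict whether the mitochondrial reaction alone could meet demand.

The natural first move is to call the treated-to-vehicle ratio the mitochondrial share and multiply it by total activity. With these samples, that could give the mitochondrion capacity that belongs to the cytosol, making it look self-sufficient.

KAE609 lets saponin open the parasite plasma membrane, but 10 nM is a dose scaled from growth inhibition. Even at 100 nM, with aldolase entirely gone, a cytosolic enzyme can stay partly in the pellet. At 1 µM it can be fully released while mitochondrial and apicoplast signals endure. Since escape differs among proteins, your aldolase column cannot rescue the numbers. Ask for a new experiment.

1. Start with synchronized trophozoites at about 30–34 h in normal-sodium medium. Rings and low-sodium-adapted cells cannot be relied on to respond.
2. Verify that the saponin lot frees aldolase after drug exposure but not after vehicle. Whenever aldolase remains in treated pellets, investigate stage and lot before using more drug.
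3. Expose matched samples of about ten million infected cells to 0, 100 nM and 1 µM KAE609 for 2 h.
4. Add saponin to 0.05% in the same medium, rinse twice with PBS and solubilize in 2% SDS.
5. Blot equal parasite equivalents for the enzyme, aldolase, EXP2 and a soluble matrix marker, which must be retained.
6. Compute R = (enzyme/EXP2 at 1 µM)/(enzyme/EXP2 with vehicle).

For total activity V, provisional bounds are R × V in the mitochondrion and (1 − R) × V in the cytosol, assuming equal activity per molecule. Confirm the compartment by imaging, because the pellet also holds other organelles and membrane-associated protein.

Support for 1 µM is limited to isoforms of a single enzyme in drug-sensitive parasites. A leaderless control that empties completely would strengthen your case. If R drops between doses, request more concentrations to find a plateau, and meanwhile run the model with mitochondrial shares from zero to R.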